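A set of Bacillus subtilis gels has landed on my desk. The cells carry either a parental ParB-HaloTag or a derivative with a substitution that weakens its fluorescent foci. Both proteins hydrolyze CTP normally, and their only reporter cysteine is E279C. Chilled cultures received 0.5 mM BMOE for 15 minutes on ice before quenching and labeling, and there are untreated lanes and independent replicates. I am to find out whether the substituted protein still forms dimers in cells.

A hasty report could mistake a weak cross-link for lost protein association when it only reflects an open gate. That is the danger with T22C, where hydrolyzing ParB gives barely any dimer despite forming bright foci. Adding E78Q does not make that reporter a loading assay either, since the gate then closes largely without parS.

But the cysteine here is E279C. It lies in the C-terminal dimerization domain, which holds the subunits together whether the N-gate is open or closed. Normal hydrolysis should not hide this signal, and dimerization is exactly what I was asked about. I can read these gels in the ordinary way.

I will subtract local background, check that the bands are unsaturated and divide all dimer signal by total ParB signal in each lane. The untreated lanes will show any BMOE-independent dimer, and the parent will show that the chemistry worked. Then I will compare fractions across replicates. Similar values would mean the substituted protein still dimerizes, while a reproducible drop would point to a disturbed C-terminal interface.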